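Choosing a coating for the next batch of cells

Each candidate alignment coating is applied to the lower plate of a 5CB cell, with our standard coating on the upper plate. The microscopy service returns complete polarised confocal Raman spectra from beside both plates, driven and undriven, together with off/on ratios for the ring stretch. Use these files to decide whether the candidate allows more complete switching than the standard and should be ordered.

1. Set aside the supplied ratios. Driving the cell changes its refractive index and disturbs the focus unequally at the two depths, so even identical coatings can score differently.

2. Verify that 625 cm⁻¹ is polarisation-insensitive in an aligned, untwisted sample, since it must track only collection efficiency.

3. Score each plate as (I₁₆₀₅/I₆₂₅) undriven divided by (I₁₆₀₅/I₆₂₅) driven. The shared optical change then cancels.

4. Credit the candidate only if its advantage exceeds the uncertainty, including reference noise. Otherwise you may be buying a coating because of where it sat.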